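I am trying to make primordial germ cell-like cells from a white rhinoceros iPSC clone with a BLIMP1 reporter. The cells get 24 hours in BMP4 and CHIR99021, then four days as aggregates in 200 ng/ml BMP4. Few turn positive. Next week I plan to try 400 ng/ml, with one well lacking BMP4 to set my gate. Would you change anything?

Go down in dose. After preinduction with BMP4 and a WNT agonist, further BMP4 suppresses induction in some lines, so your gating well could hold your best cells. Keep the preinduction, which may already supply the BMP needed. Compare 0, 10, 50 and 200 ng/ml in equally replicated aggregates, gating on undifferentiated and reporter-free cells. On day 4, choose by percentage and yield (positive fraction × live cells per aggregate), then confirm SOX17, TFAP2C and NANOS3 expression. Zero may win, but the evidence is thin, so repeat this for each clone.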